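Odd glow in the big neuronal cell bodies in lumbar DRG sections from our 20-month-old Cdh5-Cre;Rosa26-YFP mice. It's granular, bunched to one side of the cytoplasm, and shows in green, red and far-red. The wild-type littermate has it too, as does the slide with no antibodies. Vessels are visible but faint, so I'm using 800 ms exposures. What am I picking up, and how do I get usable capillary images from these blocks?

You're picking up lipofuscin, the autofluorescent pigment that accumulates in the lysosomes of aging neurons. Clustered granules that glow in every channel are typical at 20 months, and your wild-type and no-antibody slides rule out both the reporter and the staining. Your blocks should be fine.

I'd cut fresh sections, brighten the vessels with an antibody and quench the pigment. Native Rosa26-YFP is dim, so the exposure it needs lets lipofuscin dominate. Use goat anti-CD31 or anti-podocalyxin at about 1:100 to 1:200 overnight at 4°C, followed by a donkey Alexa 647 secondary at 1:500. If you need the reporter itself, add chicken anti-GFP at 1:500 to 1:1000, which recognizes YFP. Measure capillaries from the vessel stain, since constitutive Cdh5-Cre can also label macrophages and the DRG neurons themselves. Anti-GFP may therefore bring out real, diffuse YFP in neurons, which survives quenching and is absent from the wild type. Paraffin blocks will need antigen retrieval first.

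After staining and washing, apply TrueBlack, diluted 1:20 in 70% ethanol, for 30 seconds. Rinse three times in PBS and use an aqueous mountant. Keep the sections wet and avoid detergent afterward, because it strips the quencher. A cheaper alternative is filtered 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes, but it adds red and far-red background, so pair it with an Alexa 488 vessel stain only if the neurons show no YFP in that channel.

Try adjacent sections with and without quencher first, including a no-primary control. The granules should largely vanish while the capillaries remain clear at a much shorter exposure. For frozen blocks, confocal stacks through 20 to 30 µm sections at 1 µm steps work well. Analyze the neuron-rich region separately from the fiber tracts, since it is much more vascular.

If some glow survives, image an unused channel and use it to mask the granules, which appear in both channels while stained vessels appear in only one. Spectral unmixing is the other fallback, with your unstained wild-type section as the reference.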